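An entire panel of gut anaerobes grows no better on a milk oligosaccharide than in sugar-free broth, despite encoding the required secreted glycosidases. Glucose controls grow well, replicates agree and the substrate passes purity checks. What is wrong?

I would first suspect the basal medium, which can hide oligosaccharide use despite good glucose controls. Clostridium perfringens, for example, can look negative on 2′-fucosyllactose in Reinforced Clostridial Medium yet consume it in yeast-Casitone medium (YCFA without fatty acids). How widely this applies is uncertain, so run your broth beside yeast-Casitone or another medium, each with no-sugar, glucose and uninoculated controls. Until then, record the negatives as undetermined.

Other causes worth testing are these:

- The dose may be too low, especially if strains release only fucose or sialic acid and cannot use it. Recheck the stock calculation and try 0.5 to 1%.
- Glucose precultures may leave the enzymes uninduced. Preculture on lactose or mucin, add 0.05% starter sugar to tests and blanks, and follow for 72 hours.
- Purity checks can miss inhibitory solvent, salt or acidity. If adding the substrate suppresses growth on glucose, neutralise or desalt it.

Include a known utiliser, such as Bifidobacterium bifidum, and check supernatants by TLC even without growth. Substrate intact in both media suggests absent activity or the wrong linkage specificity, while accumulating fragments mean cleavage without consumption.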